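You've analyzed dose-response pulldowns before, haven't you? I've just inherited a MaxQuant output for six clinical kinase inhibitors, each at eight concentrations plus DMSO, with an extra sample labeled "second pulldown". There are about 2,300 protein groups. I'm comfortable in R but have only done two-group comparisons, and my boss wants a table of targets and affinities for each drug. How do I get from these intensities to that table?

Fit a competition curve for each protein and drug, then convert each EC50 to an apparent Kd. This looks like a Kinobeads design, where "second pulldown" means the DMSO flow-through was incubated with fresh beads to measure depletion. Confirm that with whoever ran it.

From proteinGroups.txt, remove reverse hits, contaminants and proteins only identified by site. Require two unique peptides and a good DMSO signal, then divide LFQ intensities by the matching DMSO value. Set zeros to NA without imputing, but flag proteins that vanish at high doses, since these may be your best targets and may need fitting with those values at zero.

Fit with drc::drm(ratio ~ dose, fct = LL.4()), wrapped in tryCatch. Start by requiring at least 50% reduction and R² above 0.8, then inspect every passing curve, checking the known targets first. CurveCurator is a good Python alternative if you want significance estimates.

Each protein's correction factor is its second pulldown intensity divided by its first DMSO intensity, capped at 1. Multiply EC50 by this to get apparent Kd, using the median factor across drugs if the lysate and beads were the same.

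Report drug, protein, EC50, correction factor, apparent Kd, maximal competition and R². Give out-of-range affinities as limits, and flag partners such as cyclins, which inherit their kinase's curve.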